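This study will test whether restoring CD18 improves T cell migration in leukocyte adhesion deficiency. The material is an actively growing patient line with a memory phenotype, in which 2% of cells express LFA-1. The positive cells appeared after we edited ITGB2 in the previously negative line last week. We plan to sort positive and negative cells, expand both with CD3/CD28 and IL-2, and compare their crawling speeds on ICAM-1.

Sorting and expansion will proceed as planned. Rare LFA-1-positive cells are at risk of vanishing from culture when they are memory revertants that arose in the patient, since those can fail to divide even though deficient cells grow normally. Our positives were created last week from an already proliferating line, so they share its growth history. There is no reason to confine the work to uncultured blood. We will expand both fractions in parallel, confirm genotype and surface expression, and compare speeds at the same interval after stimulation.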